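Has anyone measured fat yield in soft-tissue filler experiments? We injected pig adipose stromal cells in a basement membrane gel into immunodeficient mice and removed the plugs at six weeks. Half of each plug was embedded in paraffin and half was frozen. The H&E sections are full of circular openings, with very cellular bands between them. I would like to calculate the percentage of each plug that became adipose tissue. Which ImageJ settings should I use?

Establish what the openings are before choosing a threshold. Pockets of surviving gel can resemble fat cells emptied by solvents, and ImageJ will add them together. A plug that merely retained more carrier could then look like your best result.

Use the frozen halves for Oil Red O and the paraffin halves for perilipin. Take pig fat through each procedure too, which also confirms that your antibody recognizes the species. Accept openings as adipocytes where perilipin lines them and the frozen material confirms lipid. Then calculate 100 × confirmed adipocyte area / total plug area.

With good controls, list openings that lack both signals separately as non-adipocytic, most likely carrier. There is too little evidence to borrow a correction factor, so let your own stains show how large that share is.

The cellular bands may be a host reaction, so check for neutrophils and macrophages before treating them as developing tissue. Finally, mouse adipocytes can populate these plugs. Attribute confirmed fat to your injected cells only after co-staining with a pig-specific marker.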